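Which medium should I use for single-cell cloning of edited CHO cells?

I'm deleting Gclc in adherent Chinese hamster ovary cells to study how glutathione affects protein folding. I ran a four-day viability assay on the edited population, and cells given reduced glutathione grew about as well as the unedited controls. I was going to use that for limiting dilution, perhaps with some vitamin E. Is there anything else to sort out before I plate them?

Yes, add β-mercaptoethanol. Use it at 100 µM (a 1:550 dilution of 55 mM stock) alongside 3 mM reduced glutathione (0.92 mg per mL of medium, dissolved just before use). Leave both in during cloning and all later passages.

Your assay can't tell you whether isolated knockouts will survive. Unedited cells in the population help them along, and even pure knockouts can manage four days on glutathione while forming next to no colonies.

Vitamin E is a doubtful backup. In pancreatic cancer cells, where this recipe comes from, losing GCLC chiefly triggers apoptosis, which blocking ferroptosis won't stop. Switching to glutathione ethyl ester is no guarantee of refilling the cells either.

Hamster cells may differ, and results already conflict between labs, so test it yourself. Pick colonies, including the slow ones, and confirm the deletion at the DNA and protein levels. Then plate 1,000–3,000 null cells per 60 mm dish in the two-thiol medium and in any simpler version you prefer. Let colony counts at 10 and 17 days decide.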